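Reading about sludge tests, I nearly took "90% of dissolved carbon removed" to mean that microbes had eaten 90% of a polymer. Oxygen uptake can show far less consumption, probably because fragments cling to sludge or glass. The general trouble is that a disappearance gets attributed entirely to one fate when several are available.

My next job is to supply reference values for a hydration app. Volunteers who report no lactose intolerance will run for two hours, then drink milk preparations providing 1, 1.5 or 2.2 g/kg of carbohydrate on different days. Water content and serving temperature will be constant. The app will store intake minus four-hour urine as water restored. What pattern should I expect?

I have another disappearance with a single explanation attached, so I should expect an overestimate. Water absent from urine matches the missing carbon, water in the tissues matches what microbes consume, and stool is the overlooked fate. Scores may climb with concentration, teaching the app that stronger is always better even if actual hydration is flat.

The analogy can't tell me that the error grows with dose; that comes from gut physiology. After hard exercise, concentrated milk can be malabsorbed regardless of a clean lactose history, and increased stool can cancel or reverse the urine benefit. No fixed correction is justified. I'll weigh stools at every dose and subtract their water, using dried samples, along with sweat and respiratory losses. If any session lacks stool records, I'll mark its value as an upper bound.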